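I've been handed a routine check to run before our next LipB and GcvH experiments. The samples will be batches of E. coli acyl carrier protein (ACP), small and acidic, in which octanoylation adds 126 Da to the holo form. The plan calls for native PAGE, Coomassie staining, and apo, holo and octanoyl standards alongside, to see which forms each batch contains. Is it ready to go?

A slight modification on a small acidic protein makes me ask whether SDS-PAGE was dismissed too quickly. These proteins bind SDS poorly, so mass is a bad basis for that choice. With His-tagged GcvH, the octanoylated form runs visibly faster than apo on a 12% SDS gel, for no established reason, and a 12% native gel separates them less well.

But that advantage belongs to GcvH, and the protein in my lanes is ACP. Native PAGE is the established way to distinguish its apo, holo and octanoyl forms, which is exactly my question. The plan is ready. I'll load the batches in native sample buffer, run the gel as written, and name each band by the standard it matches.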